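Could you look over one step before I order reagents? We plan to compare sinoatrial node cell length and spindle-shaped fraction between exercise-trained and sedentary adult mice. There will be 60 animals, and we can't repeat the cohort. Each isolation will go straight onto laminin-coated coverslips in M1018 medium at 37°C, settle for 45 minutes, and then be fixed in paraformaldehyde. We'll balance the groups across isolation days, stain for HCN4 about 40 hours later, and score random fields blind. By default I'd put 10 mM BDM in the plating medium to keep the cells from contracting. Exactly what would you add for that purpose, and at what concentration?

We need the additive to hold freshly isolated cells relaxed for 45 minutes, until paraformaldehyde fixes their shape. BDM at 10 mM suppresses myosin force quickly and is a routine concentration for adult cardiac myocytes, so let's see whether anything between plating and scoring argues against it.

BDM also affects ion channels, calcium handling and metabolism. That would matter if we were recording pacemaker activity or culturing for days, but 45 minutes leaves little time for structural remodelling. The 40 hours before staining add no live exposure, because the cells are already fixed. We are using HCN4 to identify cells, so altered channel activity would not affect the readout either.

Next, cells could fail to attach and leave with the medium, or round up and drop out of the spindle-shaped class. Some of that happens in any isolation, but laminin aids attachment and BDM limits hypercontracture. We have no particular reason to expect BDM to select differently between trained and sedentary cells, and balancing across days spreads the variation in digestion over both groups. Its inhibition is reversible, so cells could shorten during a long drug-free wash, but our plan takes them from plating medium into fixative.

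Would blebbistatin buy us anything? It is more selective and useful in prolonged culture, but that advantage has little time to operate here. It is also light-sensitive, poorly soluble and fluorescent, so we would be introducing new handling problems into an unrepeatable imaging experiment for little gain.

BDM poses little risk of distorting this comparison over so short an exposure. We can order it and use 10 mM in the M1018 plating medium for the 45 minutes, then fix as planned.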